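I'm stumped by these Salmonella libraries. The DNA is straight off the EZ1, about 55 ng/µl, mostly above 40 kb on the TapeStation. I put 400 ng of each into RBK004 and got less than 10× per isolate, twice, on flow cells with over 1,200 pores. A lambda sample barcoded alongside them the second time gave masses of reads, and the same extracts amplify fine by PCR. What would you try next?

I'd repeat with just 2 µl of extract plus 5.5 µl of water. The best bet is EZ1 elution buffer inhibiting the transposase, possibly through sodium azide. The working limit is about 2 µl, and you're adding 7.3. You'll have only 110 ng, but that may well close the chromosome. The lambda largely clears the kit and flow cells, while PCR uses a different enzyme and usually far less extract.

Measure by Qubit first. If your 55 came from a NanoDrop, RNA could have inflated it, making underloading the next suspect. Less likely, the long DNA is poorly dissolved, so warm and mix it if it's stringy or readings vary.

If you need more DNA to reach 50×, take 1 to 2 µg, add an equal volume of AMPure XP, and wash twice with fresh 80% ethanol. Dry for about 30 seconds, then elute in 15 µl of 10 mM Tris, pH 8, for 10 to 15 minutes at 37°C, as long DNA releases slowly. Requantify before using 400 ng.

The limit is unconfirmed, so before repeating everything, barcode two isolates diluted, cleaned and untreated, plus lambda in water and lambda in a blank EZ1 eluate. An hour on a washed flow cell should do. If dilution or cleanup rescues the isolates and the blank suppresses lambda, you have your answer.

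If cleaned DNA still fails, switch to native ligation barcoding or re-extract with a manual kit.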